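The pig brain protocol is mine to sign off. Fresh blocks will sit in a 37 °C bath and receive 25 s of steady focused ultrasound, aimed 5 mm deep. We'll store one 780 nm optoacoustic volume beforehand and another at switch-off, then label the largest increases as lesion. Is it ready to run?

I notice that we keep only the endpoints of a process that changes the sample's optics. Two points cannot distinguish a small rise from a large rise followed by a fall.

Here warming would supply the rise, and coagulation could supply the fall, probably by scattering light away from the focus. We would label the worst damage as mild and have no frames left to correct it.

Mouse and sheep brain can lose focal signal partway through sonication, and in mouse the core can end with less gain than its surroundings. Labs disagree, and I can only suspect it in pig, but the protocol needs changing. I'll record continuously from 10 s before heating, average fractional changes in 0.5 mm shells around the focus, and mark shells whose heating curve breaks off before switch-off. The first blocks go to histology to check that a downturn really marks coagulation.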